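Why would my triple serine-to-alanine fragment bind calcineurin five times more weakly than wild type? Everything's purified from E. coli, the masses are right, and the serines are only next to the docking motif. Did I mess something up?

You probably didn't mess anything up. Residues flanking calcineurin docking motifs can contribute to affinity, and fivefold is only about 1 kcal/mol, which a lost hydrogen bond or two could explain. Alanine also favours helix more than serine does, so three together could shift the fragment away from its bound conformation. With E. coli protein and correct masses, this is an effect of the substitutions themselves, independent of phosphorylation.

The main artefact to exclude is a difference in usable concentration. A280 is unreliable for fragments with few aromatic residues, and intact mass won't reveal aggregation. Spin both preps, compare them on a gel and by size exclusion, then repeat the titration side by side, ideally with an independent prep. Competition against one labelled docking peptide makes a clean comparison.

If the difference holds, run the three single mutants beside the triple to see whether one serine accounts for it or several small losses add up. Synthetic peptides are a quick alternative, provided they include the flanks.

The catch comes if you meant this as a nonphosphorylatable mutant for cells, because any phenotype could also reflect weaker calcineurin docking. In that case, keep the serines within the motif's likely footprint in your main construct, counting borderline ones as inside, and test them separately, singly and together. You can try another replacement such as asparagine or glycine, but even a conservative change can weaken docking, so check that it binds normally. To test phosphorylation itself, compare phosphorylated and unphosphorylated wild type.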